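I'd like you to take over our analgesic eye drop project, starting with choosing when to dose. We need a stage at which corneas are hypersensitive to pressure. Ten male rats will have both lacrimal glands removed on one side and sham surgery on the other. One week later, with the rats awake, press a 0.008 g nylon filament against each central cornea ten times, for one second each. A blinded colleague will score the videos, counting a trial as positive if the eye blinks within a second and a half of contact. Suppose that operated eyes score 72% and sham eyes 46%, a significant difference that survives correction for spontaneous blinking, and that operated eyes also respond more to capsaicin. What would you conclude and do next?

The tempting reading is that one week gives us pressure hypersensitivity, so let me see whether anything else could produce 72% against 46%. Dry eyes blink more anyway, but the correction covers that. Scoring is blind, and the sham side shares each rat's arousal and much of its surgical trauma, so I would drop those explanations too.

Now consider what the filament meets. On the sham side it lands on a lubricated surface, while on the operated side it meets a drier, possibly tacky one. Its rating fixes the bending force, roughly 80 micronewtons, but does not fix friction or adhesion. During the one-second hold it may glide on the wet cornea and drag on the dry one. Then it lifts off, and may tug the dry epithelium as it goes. The scoring window stays open for another half second, so a blink caused by that tug counts as a response to pressure. Normal nerves receiving a stronger stimulus could therefore give this result.

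Does capsaicin rescue the interpretation? It makes sensitization more plausible, but from known corneal physiology it tests chemical responses in polymodal fibres, which need not track pressure sensitivity. A drop is also diluted and cleared less in an eye without tears, so that stimulus may be unequal too.

This matters for us because any eye drop wets the cornea. If drag explains the difference, vehicle alone would erase it, and we would be testing an analgesic at a stage with no demonstrated pressure hypersensitivity to treat.

I would conclude that operated eyes respond more, with true sensitization quite plausible but surface sticking a real risk. Before fixing the dosing day, I would have the existing videos rescored for blinks at indentation versus those during sliding or withdrawal. I would then repeat the one-week test shortly after wetting both eyes with the same warmed saline, in eyes not recently given capsaicin. If the excess appears at indentation and survives equal wetting, we dose at one week. Otherwise, that stage remains unproven.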